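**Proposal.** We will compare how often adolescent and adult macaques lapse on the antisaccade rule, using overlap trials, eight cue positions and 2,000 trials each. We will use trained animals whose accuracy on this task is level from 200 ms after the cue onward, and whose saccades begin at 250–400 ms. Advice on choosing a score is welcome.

**Review.** Inferring one kind of failure from a tally of all failures is often unsafe. When responses straddle a period of changing accuracy, the tally depends on their timing too. In antisaccades, early capture by the cue, which can peak near 100 ms in macaques, may make a quicker group look more forgetful. Timing findings are mixed between labs, so the thing to check is where these particular animals level off.

Your selection criteria already supply that answer. Every response starts at least 50 ms into the animal's plateau, where moving sooner or later makes no difference to accuracy and errors mostly reflect lapses. The ordinary average is therefore the plateau estimate.

Use percent correct on the trials as planned. Subtract it from 100 for each animal's lapse rate, and compare those rates between ages.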